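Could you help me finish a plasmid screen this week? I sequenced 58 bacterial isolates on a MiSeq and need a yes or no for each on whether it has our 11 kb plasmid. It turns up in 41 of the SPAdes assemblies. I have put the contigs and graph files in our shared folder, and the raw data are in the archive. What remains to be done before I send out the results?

Start by retrieving the archived reads for the other 17. SPAdes can lose a fully sequenced plasmid from both file types you shared, so neither can justify a no.

Trim the reads and map them to each isolate's contigs with the plasmid added. Answer yes when nearly every plasmid base is covered and the plasmid-to-chromosome ratio of median depths resembles that of confirmed carriers. Include negative controls. Next, try plasmidSPAdes, counting only success as informative. Where ample reads show nothing specific to the plasmid, write "not detected in the reads".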